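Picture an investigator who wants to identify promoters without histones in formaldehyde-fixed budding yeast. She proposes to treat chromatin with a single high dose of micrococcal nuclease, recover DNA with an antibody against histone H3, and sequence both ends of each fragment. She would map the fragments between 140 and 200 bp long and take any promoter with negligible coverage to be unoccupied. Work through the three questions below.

Question 1. Why might an occupied promoter pass her test?

In fixed budding yeast, many depleted-looking promoters yield histone-associated fragments under 140 bp after light digestion. A high dose weakens this signal, and her window excludes it. Merely widening the window leaves it overwhelmed by nucleosomal fragments.

Question 2. What should she do instead?

She should add a very light digest, using a tenth as much enzyme or less, and precipitate H3 from both. She should keep small DNA and sequence until fragment count × 170 / mappable genome size is well above 240 overall and 1.3 for light-digest short fragments. Most importantly, she should normalize the short and nucleosome-length classes separately, each as counts per million, and compare them around transcription start sites.

Question 3. What should she conclude if a short-fragment peak fills a trough?

The antibody links that DNA to histones, although the peak cannot distinguish an easily cut nucleosome from an already small or partly unwrapped particle. She should report histone-associated DNA and withhold the label "unoccupied" from that promoter.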